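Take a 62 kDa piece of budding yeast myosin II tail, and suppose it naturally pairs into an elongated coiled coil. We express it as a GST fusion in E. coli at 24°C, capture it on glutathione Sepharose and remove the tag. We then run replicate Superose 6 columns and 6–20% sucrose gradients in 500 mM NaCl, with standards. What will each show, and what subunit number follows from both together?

The first thing I would consider is whether making the fragment in bacteria changes its assembly. E. coli lacks yeast's modifications and binding partners, but coiled-coil pairing is encoded in the sequence and rarely needs either, and 24°C favours proper folding. Misfolding would have to affect most of the soluble protein to shift both main peaks, which is unlikely.

GST also does more than bind the resin: it dimerises, and crowding on the beads could encourage association. However, your fragment pairs naturally, and once the tag is gone, any extra contacts would have to survive dilution in high salt. Uncleaved fusion would be recognisable on a gel, at about 88 kDa.

The 500 mM NaCl weakens the electrostatic contacts that assemble myosin tails into filaments, but generally spares the hydrophobic seam within a dimer. It also suppresses sticking to the column. Sucrose is mildly stabilising, and its density and viscosity, like the salt's, affect your standards similarly.

I therefore expect one main species by each method. On Superose 6 it should elute early, near or somewhat ahead of thyroglobulin, with a Stokes radius of roughly 8–10 nm. In the gradient it should sediment slowly, at roughly 3–3.5 S, behind serum albumin. Drag on a long rod explains both. Combining them, mass in daltons is about 4,200 times the radius in nanometres times the S value, giving roughly 100–145 kDa. That indicates two subunits (124 kDa expected), forming an elongated dimer.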